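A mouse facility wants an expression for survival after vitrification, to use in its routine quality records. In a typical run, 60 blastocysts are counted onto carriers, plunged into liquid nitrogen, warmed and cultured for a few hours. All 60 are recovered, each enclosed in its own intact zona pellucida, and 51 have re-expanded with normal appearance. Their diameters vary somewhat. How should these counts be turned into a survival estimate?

Let N be the number of embryos cooled, and let embryo i give rise to kᵢ objects scored as alive. The observed count is S = k₁ + k₂ + … + kₙ, summed over all N embryos. The number of survivors is the number of embryos for which kᵢ is at least one. These quantities agree exactly when no kᵢ exceeds one.

That condition can fail for vitrified coral larvae, which can apparently crack into several free pieces that each swim like a small, normal larva. There, S/N may overstate survival, and volumes must be compared with untreated controls.

Here, every embryo remains inside its own intact zona. Whatever happens to its cells, they stay in one enclosure that is scored once. Each kᵢ is therefore zero or one, and S is the number of original embryos meeting the criterion.

It follows that survival is the usual 100 × S/N, which gives 100 × 51/60 = 85%. Differences in diameter cannot add to the count, so no size adjustment enters the formula. Record 85% survival by re-expansion, together with the time of scoring.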